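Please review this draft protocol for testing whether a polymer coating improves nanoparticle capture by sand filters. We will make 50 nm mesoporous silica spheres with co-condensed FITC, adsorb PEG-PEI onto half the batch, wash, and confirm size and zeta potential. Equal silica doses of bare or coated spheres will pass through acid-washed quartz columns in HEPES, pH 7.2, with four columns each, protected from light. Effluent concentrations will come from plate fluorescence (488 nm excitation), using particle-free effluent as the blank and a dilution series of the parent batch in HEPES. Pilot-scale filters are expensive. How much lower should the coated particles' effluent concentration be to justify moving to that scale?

The plate reader measures fluorescein emission, which becomes a particle concentration only through an assumed brightness per unit of silica. A dimmer effluent could therefore contain fewer particles or the same number of dimmer ones.

Several causes of dimming can be set aside. Light protection limits bleaching, particle-free effluent accounts for column background, and co-condensation anchors the dye covalently, limiting leakage over a short run. Sizing should reveal gross aggregation, while four columns per group will show the variation due to packing.

The coating itself remains. Fluorescein emission depends on its protonation state and immediate surroundings, and PEI places a dense layer of charged amines on the surface and potentially inside the pores. HEPES fixes the bulk pH at 7.2 but does not fix the local environment of the dye. The coating could brighten it by favouring the dianion or dim it through quenching, and the extra adsorption and washing steps could remove labelled material. Neither size nor zeta potential measures these effects, and the parent dilution series describes only bare spheres.

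Suppose, for illustration, that coating reduces brightness by 40% and both sets of columns pass half their particles. The calibration would report 50% breakthrough for bare spheres and 30% for coated ones, with good agreement among replicates and no improvement in capture. Brightening could equally conceal a real benefit. Since the size and direction of the change are unknown, demanding a larger difference is no reliable protection.

No reduction measured under this draft would therefore justify the pilot, because the risk of paying to scale up an optical effect is uncontrolled. Each preparation should be read against a dilution series of its own influent, made in particle-free effluent, so that brightness cancels in the fraction passing through. Scale-up is then warranted if the confidence interval for the improvement lies above the gain needed to repay the cost of coating.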